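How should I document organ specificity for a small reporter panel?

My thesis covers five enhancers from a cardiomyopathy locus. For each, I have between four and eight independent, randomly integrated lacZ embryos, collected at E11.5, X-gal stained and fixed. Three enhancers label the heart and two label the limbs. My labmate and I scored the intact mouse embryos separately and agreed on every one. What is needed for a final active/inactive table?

You need liver sections. Two observers can agree and both miss liver staining, most likely because the organ is naturally coloured and lies immediately under the heart. That explanation is untested and the miss rate is unknown, so compare your own calls before and after cutting.

1. Photograph everything first, scoring heart and liver separately. Keep liver negatives provisional.

2. With only five enhancers, section embryos from each, including the most clear-cut. In a larger panel, you would start with heart positives and elements accessible in fetal liver. To find the latter in single-cell data, depth-normalise and log-transform the strongest overlapping peak, z-score across cell types, and flag those highest in liver populations, erythroblasts included. This only guides where to look.

3. Keep xylene out of embedding, and tell whoever runs the processor. It can dissolve the X-gal product and create a false negative. Starting from 70% ethanol, use 80%, 95% and three changes of 100%, then paraffin:alcohol at 50:50, 80:20, 90:10 and 100:0. Give each bath 20 minutes. Preferably dewax and mount without xylene too.

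4. Cut at 5 µm through heart and liver. Take bright-field images without counterstain to find the blue, and use haematoxylin and eosin to identify the tissue.

5. Accept liver staining when it lies inside cells on at least two sections. Inspect the round, dark erythroblasts in the sinusoids, since the positive cells need not be hepatocytes. Run a nontransgenic embryo alongside, and make sure the stain you photographed survived processing.

6. Require three independent embryos to agree, as your integrations are random. Targeted integration would need two. Cut more embryos whenever a new domain turns up.

In the table, give positive/scorable counts and how each organ was examined. Any negative liver left uncut is "not detected in whole mount". Finding liver activity does not cancel a heart call.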